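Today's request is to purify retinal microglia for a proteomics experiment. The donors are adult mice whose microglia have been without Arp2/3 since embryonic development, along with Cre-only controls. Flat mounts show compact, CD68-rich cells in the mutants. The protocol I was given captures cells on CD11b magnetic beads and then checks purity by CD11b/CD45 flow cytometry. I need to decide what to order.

Those beads could miss the cells I most want. After developmental Arp2/3 loss, reactive-looking brain microglia can remain CD45-low while dividing into CD11b-bright and very dim populations. I therefore can't assume higher CD45 or dependable CD11b capture.

The evidence is thin and may not extend to retina, so I'll first stain unenriched suspensions. Among live CD45-low singlets, with lymphocytes, monocytes and neutrophils excluded, I'll examine CD11b right down to fluorescence-minus-one background. If a mutant-specific dim population appears, I'll skip the beads and collect both populations on the sorter.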